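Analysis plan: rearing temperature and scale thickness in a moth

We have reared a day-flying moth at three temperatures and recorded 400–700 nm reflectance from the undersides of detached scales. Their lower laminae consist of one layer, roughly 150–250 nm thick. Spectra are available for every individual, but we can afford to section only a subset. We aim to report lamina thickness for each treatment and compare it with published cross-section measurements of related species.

The conventional analysis fits an ideal film to each spectrum and reports its thickness, but this could make our moths appear artificially thick-scaled beside published sections. In butterflies, spectral features tend to fall 40–80 nm redward of section-based calculations, raising fitted thickness by 20–25 nm. Correcting for tilt or metal coating does not close that gap. The evidence is chiefly from nymphalids and is inconsistent between laboratories, so we will measure the offset in our moth.

We will fit spectra using an index of 1.56, allowing for the illumination cone. We will then section individuals spanning the thickness range, making at least twelve edge-on measurements over three scales each and analyzing cover and ground scales apart.

The offset will be the mean of fitted minus sectioned thickness, with a third of the sectioned individuals set aside for validation. If it holds there, we will subtract it from every fitted value. If it varies unpredictably, or spectral shapes disagree, we will reexamine the sections and check for pigment in index-matched oil before reporting thicknesses.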